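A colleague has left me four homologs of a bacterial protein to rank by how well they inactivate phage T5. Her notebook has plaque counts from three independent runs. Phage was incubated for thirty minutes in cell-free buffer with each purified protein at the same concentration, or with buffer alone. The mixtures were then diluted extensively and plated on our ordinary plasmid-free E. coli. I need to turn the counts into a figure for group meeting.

A plaque count tells me how many particles started a spreading infection, but little about how many progeny each infected cell released. That becomes a problem when the lawn expresses a defense gene. The phage may multiply poorly yet make the usual number of plaques, and replicate plates will all miss the inhibition. To rank genes acting inside cells, I would also measure phage multiplication in liquid across the whole set.

These proteins, however, met the phage in buffer without cells. Nothing replicated during treatment, and every survivor then grew on the same undefended host. There is no defense acting cycle after cycle for the plates to overlook. I want the number of particles that remain infectious, which is exactly what she counted. I can use the ordinary analysis.

1. I will select plates with roughly 30 to 300 plaques, since sparse plates are noisy and plaques merge on crowded ones.
2. I will calculate each titer as plaques / (milliliters plated × dilution), writing the dilution as a fraction.
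3. I will divide each treated titer by the buffer-only titer from the same run. This gives the surviving fraction and accounts for losses from handling.
4. I will express inactivation as −log10(surviving fraction). If a sample gave no plaques at any dilution, I will use the detection limit to report a lower bound on inactivation.
5. I will plot all three runs for each homolog, with their mean and uncertainty, and rank the proteins only where their differences are clear against the variation between runs.

The axis will read "log reduction in infectious titer," and the legend will give the protein concentration and exposure time. Her existing plates answer the question, so I can make the figure this afternoon.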